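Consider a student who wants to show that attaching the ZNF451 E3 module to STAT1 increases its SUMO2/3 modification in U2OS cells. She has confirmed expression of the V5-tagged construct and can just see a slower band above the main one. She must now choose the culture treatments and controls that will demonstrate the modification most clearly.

The best starting condition is untreated cells. Although MG132 is often added to preserve conjugates, it can weaken modification by this module. Blocked proteasomes leave SUMO2/3 tied up on many other proteins, which probably deprives the fusion of its supply.

After 24 to 48 hours of expression, cells are lysed in cold detergent buffer containing 20 mM N-ethylmaleimide. V5 immunoprecipitates are probed for SUMO2/3 and V5, and the first signal is divided by the second. Normalizing this ratio to that of a noncleavable STAT1-SUMO2 standard gives a rough modified fraction, biased upward by chains.

Unfused STAT1 supplies the baseline, and ML792 (5 µM, four hours) should erase authentic conjugates. The inactive module must carry mutations in both SUMO-interacting motifs, because a single mutant that looks nearly dead in vitro can still function in cells.

Experience with MG132 is sparse and inconsistent across laboratories, and targets degraded through SUMO may benefit from it. The student should therefore compare drug and vehicle separately, adopting the inhibitor only if it raises her signal.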